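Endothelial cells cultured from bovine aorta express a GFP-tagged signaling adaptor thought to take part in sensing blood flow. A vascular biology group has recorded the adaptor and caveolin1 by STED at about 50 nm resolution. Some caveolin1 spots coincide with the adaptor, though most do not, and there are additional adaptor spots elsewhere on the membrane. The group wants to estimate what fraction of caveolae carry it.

Consider how a caveola comes to score positive. It carries the adaptor with probability p, or catches unrelated signal with probability b. In addition, a fraction f of caveolae adjoin clathrin, whose rim contributes blurred signal with probability q. Assuming independence, the positive fractions are:

Far = 1 − (1 − p)(1 − b)

Near = 1 − (1 − p)(1 − b)(1 − q)

Total = f × Near + (1 − f) × Far

Two colors measure only Total. Neglecting b, a value of 20% could mean p = 0.2, or p = 0 with fq = 0.2. Randomization and uniform membrane markers address only b. Removing q requires identifying the far caveolae, which gives:

p = (Far − b)/(1 − b)

The procedure follows from this.

1. Remove cytosolic signal by unroofing. Squirt 2% paraformaldehyde through a 19-gauge needle onto cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA. Postfix in 4% paraformaldehyde.
2. Label all three targets in one sample, using Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Deplete at 775, 775, and 592 nm, respectively.
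3. Calibrate with parallel cavin1 (caveolar) and dynamin2 (clathrin-associated) samples.
4. Score each caveola for above-background adaptor within about 75 nm of its center. Score clathrin too, including rims.
5. Calculate Near and Far, splitting at 100–150 nm from clathrin edges. This split is unvalidated, so check that p is stable as you move it. Estimate b by randomization.
6. Compare adaptor and caveolin1 radial profiles averaged over about 100 caveolae, and inspect single spots.
7. Accept localization if the signal follows caveolae and Far exceeds both chance and dynamin2.

Confirm with antibodies against the endogenous adaptor, and resolve ambiguity by correlative platinum replica electron microscopy. The estimate describes caveolae away from clathrin on fixed bottom membranes and can miss fleeting binding.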